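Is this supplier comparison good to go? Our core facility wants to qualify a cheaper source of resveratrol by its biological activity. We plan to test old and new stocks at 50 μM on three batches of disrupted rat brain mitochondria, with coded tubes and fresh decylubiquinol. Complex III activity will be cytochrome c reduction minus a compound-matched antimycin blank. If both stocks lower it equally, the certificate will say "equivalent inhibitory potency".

Best answer: Not with that wording. You are certifying an action on an enzyme from a subtracted signal, using a material that can take part in the signal's chemistry. The subtraction is valid only if the unwanted reaction proceeds at one speed whether or not the enzyme is running. When both feed on the same substrates, that can fail, and the extra background is booked as lost activity.

At 50 μM, resveratrol can make the antimycin blank faster while overall cytochrome c reduction stays the same. It probably moves electrons nonspecifically, though that mechanism isn't established. Your stocks could agree perfectly because they interfere equally, and every user of the facility would be told that they inhibit complex III.

Matching the blank to the compound doesn't distinguish those possibilities. For each stock, run vehicle and several doses, such as 5, 25 and 50 μM, and retain the initial rates with and without antimycin. Put both on the certificate's graph beside their difference, in the same units. Calculate changes within each mitochondrial batch and give confidence intervals, adding batches if the total is too imprecise to interpret.

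A declining total with a constant blank would support your wording, provided the stocks agree. If the blank rises and the total holds, certify only that the stocks have similar effects on the antimycin-insensitive rate. Any claim about inhibition would then need a separate readout, such as oxygen consumption.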